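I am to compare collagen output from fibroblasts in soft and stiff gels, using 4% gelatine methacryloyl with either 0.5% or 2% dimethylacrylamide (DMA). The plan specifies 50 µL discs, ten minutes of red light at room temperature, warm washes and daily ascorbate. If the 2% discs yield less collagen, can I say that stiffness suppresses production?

The ingredient that sets my variable is also poisonous until it reacts. Brief polymerisations can leave plenty unreacted, so adding more changes the chemical insult along with the mechanics. Most of my DMA could remain free after setting. The 2% discs might simply contain fewer survivors, which I would misread as a response to stiffness.

Quick handling won't rescue warm washes, because DMA's toxicity climbs steeply with temperature, probably through faster uptake. I'll cure at 4 °C, wash there twice for ten minutes with 3 mL per disc, and warm only after a further medium change. I'll relate collagen to live cell number. Since chilling before the cure can itself stiffen gels, both groups will get identical chilling times and fresh stiffness measurements.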